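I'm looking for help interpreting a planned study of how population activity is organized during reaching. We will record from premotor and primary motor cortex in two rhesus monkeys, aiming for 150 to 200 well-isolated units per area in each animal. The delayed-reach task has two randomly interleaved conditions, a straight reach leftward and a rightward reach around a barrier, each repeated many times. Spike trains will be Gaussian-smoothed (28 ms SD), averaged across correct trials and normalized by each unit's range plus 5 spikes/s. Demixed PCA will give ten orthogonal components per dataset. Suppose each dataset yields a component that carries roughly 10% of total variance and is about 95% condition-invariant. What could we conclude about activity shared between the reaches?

Let's write each unit's two responses as their mean plus or minus half their difference. Demixed PCA treats the mean as condition-invariant, so we are trusting reach-specific activity to cancel in that average. With two conditions it won't: even unrelated responses of equal variance put about half their time-varying variance there.

Could that produce 95% purity? After smoothing, a second of activity has roughly ten to fifteen independent temporal patterns. The difference between reaches therefore occupies few of our 150 to 200 dimensions, leaving ample room for a direction that nearly cancels it while retaining the mean. If half the variance is spread over a handful of dominant patterns, a component holding 10% is unsurprising. More trials or a second monkey would reproduce this geometry.

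Our reaches also differ in direction, curvature and barrier together, so we can't tell which features a component generally ignores.

We could conclude only that a projection exists along which these two averages look alike. A real shared signal is plausible, but this result wouldn't establish it. We should compare against surrogates preserving smoothness and dimensionality without shared structure, and above all add many directions and curvatures, testing whether the component stays invariant on reaches excluded from fitting.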